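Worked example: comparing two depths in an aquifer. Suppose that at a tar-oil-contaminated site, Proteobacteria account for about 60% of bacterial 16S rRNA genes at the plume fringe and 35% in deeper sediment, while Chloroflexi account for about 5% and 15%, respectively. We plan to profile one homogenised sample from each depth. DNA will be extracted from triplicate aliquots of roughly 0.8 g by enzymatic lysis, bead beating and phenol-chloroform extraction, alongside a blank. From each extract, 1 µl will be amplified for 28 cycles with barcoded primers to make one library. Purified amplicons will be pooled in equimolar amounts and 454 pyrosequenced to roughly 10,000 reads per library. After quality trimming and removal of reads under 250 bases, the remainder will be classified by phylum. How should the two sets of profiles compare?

The first quantity to check is how many templates reach the PCR. As a rough estimate, sediment with 10⁷ to 10⁸ gene copies per gram, extracted at 25% recovery into 50 µl, would supply 40,000 to 400,000 copies per microlitre from 0.8 g. That exceeds both the 10,000 reads and a typical reagent background of tens to hundreds of copies. Even tenfold poorer deep sediment would supply thousands. Input would have to fall to hundreds before chance or contamination rivalled the expected contrast, and the blank would help reveal the latter.

Next comes amplification. Twenty-eight cycles allow at most about a 270-million-fold gain, so richer extracts may reach a plateau at roughly 10¹¹ to 10¹² molecules. Late cycles can add chimeras and modestly compress differences, while lysis and primer preferences may under-recover some Chloroflexi. However, the contrasts correspond to about 2.8-fold in odds for Proteobacteria and 3.4-fold for Chloroflexi. Erasing them would require a bias differing about threefold between depths, which is unlikely with a shared protocol. Equimolar pooling removes differences in total yield but preserves proportions within libraries.

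Finally, trimming might leave roughly 7,000 reads per library. That would give about 4,200 versus 2,450 Proteobacteria reads and 350 versus 1,050 Chloroflexi reads. Counting errors of about 0.3 to 0.6 percentage points are tiny beside differences of 25 and 10 points, and 250 bases is ample for most phylum assignments.

The profiles should therefore separate clearly, with Proteobacteria near 60% at the fringe and 35% below, and Chloroflexi near 5% and 15%, allowing for some systematic offset. Triplicates should agree within a few percentage points. Because they come from one homogenate per depth, they show technical reproducibility and a difference between those two samples, without measuring variation across the site.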